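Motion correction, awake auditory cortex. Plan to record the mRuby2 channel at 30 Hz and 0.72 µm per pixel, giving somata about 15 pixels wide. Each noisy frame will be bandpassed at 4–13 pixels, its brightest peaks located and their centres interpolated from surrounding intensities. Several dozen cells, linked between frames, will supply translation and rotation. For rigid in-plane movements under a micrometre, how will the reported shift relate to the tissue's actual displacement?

If the corrected movie looked steady but the small shifts were wrong, the step I would suspect is centre interpolation. Estimates can be pulled towards whole-pixel positions, and a residual check using the same locator could miss that. Since one micrometre is only about 1.4 pixels, a shared bias of a few tenths of a pixel would matter.

That is unlikely here. Pixel locking is strongest for spots only a pixel or two wide, whereas your somata span 15 pixels and the filter suppresses structure below four, leaving smooth, well-sampled peaks. Your cells also sit at unrelated fractional positions on the grid, so their small biases have different signs and largely cancel in the fit. Even if individual centres snapped to pixels, different cells would cross pixel boundaries at different displacements, and their mean would still follow the movement.

The 13-pixel cutoff is slightly below the soma width, so it could emphasize edges and let an occasional noisy peak hop within a cell. Those hops would need to be common and aligned to bias the shift. Across several dozen bright cells, they should mainly add scatter.

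The reported shift should therefore follow the actual displacement essentially one to one, including below a pixel, without staircase steps or appreciable shrinkage. As a rough estimate, errors of 0.3 to 0.5 pixel per cell, averaged over 36 cells, give 0.05 to 0.08 pixel, or about 0.04 to 0.06 µm per frame. Only movements approaching that size will be lost in noise.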